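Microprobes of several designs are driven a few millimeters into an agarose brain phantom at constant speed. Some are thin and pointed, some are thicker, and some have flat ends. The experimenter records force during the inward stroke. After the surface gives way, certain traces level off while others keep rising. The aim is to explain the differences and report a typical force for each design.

The traces diverge after puncture, when both cracking and sliding contribute to force, and only the inward stroke was recorded.

Question 1. Why would one average curve per design be misleading?

Answer. It could blend different processes. Over about 1.5 mm, sharp, thin polyimide tips tend to open straight cracks with little change in force. Blunt or thick tips can produce branching cones and squeeze the gel ahead, giving slopes tens of times greater or more. Borderline designs can do either. Friction can also change force severalfold, so a rise alone identifies neither cause.

Question 2. What should be estimated and calculated first?

Answer. Predict the mode from tip angle and initial contact length, which is the thickness of a pointed shank or the larger dimension of a flat end. Expect straight cracks at 15–45° with 25 µm thickness, cones with flat ends, and either near 60° with 25 µm or 20° with 76 µm. Run pilots to full depth, including the bluntest probe, and choose a load cell with ample margin. For every trace, fit the slope before puncture, Ki, and after it, Ke. A ratio Ke/Ki below about 0.3 suggests a straight crack, while a higher ratio needs further evidence.

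Question 3. Which observations settle the interpretation?

Answer. Imaging and a friction test matter most. Film with DiI at 2 mg/mL in ethanol, allowing seconds for it to stain the cracks. Track the tip, which nearly matches stage travel in straight cracks but lags well behind with cones. Note any switches, and classify trials before averaging. Next, look for substantial withdrawal force, which suggests friction or adhesion, or compare bare and lubricated probes while imaging both.

Results are inconsistent across labs, and these boundaries are extrapolations at greater depths, so check them with your own probes and gel.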